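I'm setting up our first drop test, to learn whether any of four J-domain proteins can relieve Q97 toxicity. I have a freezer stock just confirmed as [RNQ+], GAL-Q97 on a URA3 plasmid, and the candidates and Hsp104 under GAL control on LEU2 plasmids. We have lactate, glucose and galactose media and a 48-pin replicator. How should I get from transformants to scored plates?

The common fear is a strain that lacks the prion, but you have just checked yours.

What shapes the method is that your protector gets no head start on the thing it opposes. When injury develops faster than protection, a test can miss a protector that works. Galactose will launch both proteins together, and Q97 needs only about six hours to aggregate in almost every expressing cell. Plating uninduced cells therefore favours false negatives.

In this system, even Hsp104 may give only stray colonies by that route. An overnight galactose preculture turns these into uniform spots without rescuing empty vector, probably because cells gradually shed Rnq1 seeds and then multiply.

Grow fresh, independent transformants, including vector and Hsp104, in selective lactate at 30°C. Move part of each into selective 2% galactose overnight and keep the rest growing. Match densities and pin tenfold dilutions of both sets onto galactose and glucose. Score mainly the preinduced set, looking for reproducible, even growth beyond vector. On the direct plates, count the stray colonies against vector, because a repeated excess is evidence of suppression.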